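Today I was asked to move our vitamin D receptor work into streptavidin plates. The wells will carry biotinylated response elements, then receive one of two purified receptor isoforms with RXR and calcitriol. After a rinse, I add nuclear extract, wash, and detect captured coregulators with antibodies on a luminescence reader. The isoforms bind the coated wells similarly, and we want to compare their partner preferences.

Normally I would load all wells equally and generously, but extra receptor can reduce coactivator capture, even in rinsed wells with DNA to spare. The isoforms might peak several-fold apart, making the overloaded one look feeble. Evidence is sparse, so I will check in these plates. I will take twofold dilutions of each receptor complex, plus blanks without it, through the finished protocol and read a coactivator known to bind both. Each isoform gets its own lowest dose giving nearly peak blank-corrected luminescence. If an end dilution reads highest, I will extend the series.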